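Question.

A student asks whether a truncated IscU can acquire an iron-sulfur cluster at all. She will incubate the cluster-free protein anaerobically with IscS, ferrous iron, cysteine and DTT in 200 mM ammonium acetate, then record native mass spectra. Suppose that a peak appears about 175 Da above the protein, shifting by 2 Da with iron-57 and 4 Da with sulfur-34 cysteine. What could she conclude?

Model answer.

The enzyme works in a huge excess of a supporting salt, and such excess can turn weak interactions into substantial inhibition. Ammonium acetate does slow IscS-driven assembly, which is why rate measurements use ammonium formate, checked optically against Tris/NaCl.

To mislead, however, the slowing must affect a conclusion about speed, yield or absence. Hers concerns a product that is present. Inhibition may shrink the peak, but cannot create one containing two iron atoms and two cysteine-derived sulfurs. She can conclude that the truncated protein acquires a [2Fe-2S] cluster, and the experiment in acetate is sufficient as planned.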